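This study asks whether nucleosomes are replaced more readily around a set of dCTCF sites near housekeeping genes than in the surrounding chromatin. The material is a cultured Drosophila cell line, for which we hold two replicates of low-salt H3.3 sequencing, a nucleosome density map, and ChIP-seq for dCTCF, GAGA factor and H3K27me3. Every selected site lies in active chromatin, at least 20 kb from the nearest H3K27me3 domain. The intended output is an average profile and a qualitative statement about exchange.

We will use H3.3 as an indicator of turnover, which it tracks genome-wide. That reading can reverse at dCTCF-bound edges of H3K27me3 domains, where H3.3 peaks although labeling of new histones falls below the neighboring level. Our sites are all at least 20 kb from such an edge, and dCTCF sites away from boundaries do not show the mismatch. The standard analysis therefore applies, and no additional labeling experiment is planned.

1. We will map and filter all libraries identically, scale them for sequencing depth, and keep the replicates separate at first.

2. We will center each window on its dCTCF summit and extract H3.3 signal for 3 kb in each direction. Windows will be oriented by the nearest gene so that transcribed regions fall consistently.

3. Before viewing the profiles, we will define the central region as the 600 bp on each side of the summit, and the flanks as the regions 2 to 3 kb away.

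4. We will plot mean H3.3 beside mean nucleosome density, so that a difference in the number of nucleosomes is not mistaken for a difference in their composition.

5. We will calculate the log2 ratio of central to flanking H3.3 in each replicate, with a confidence interval obtained by resampling sites.

6. We will process GAGA factor sites in the same way. Both H3.3 and turnover are elevated there, so a missing peak would prompt a check of the extraction and processing.

7. If central enrichment is reproducible and is not explained by density, we will report it as consistent with faster average exchange around these sites. If the profile is flat, we will report that H3.3 gives no sign of a local increase.

The report will identify H3.3 as an indirect measure and describe the sites as a group, without assigning absolute rates.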